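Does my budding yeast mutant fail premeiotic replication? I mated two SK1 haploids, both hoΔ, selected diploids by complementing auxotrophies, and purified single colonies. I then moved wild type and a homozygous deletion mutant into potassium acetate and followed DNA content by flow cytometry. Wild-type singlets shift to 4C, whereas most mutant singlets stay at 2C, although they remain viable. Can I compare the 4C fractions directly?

Dismissing that 2C peak as a strain artifact would throw away a real phenotype. That worry belongs to fission yeast diploids made from ordinary h⁺ and h⁻ parents by ade6 complementation. Some of those cells express just one mating type or mate, probably through switching, so nonswitching, separately marked parents are needed.

Both your parents are hoΔ and lack the endonuclease that initiates switching in budding yeast. Your diploids are stably MATa/MATα. Compare the singlet 4C fractions over time in independent cultures, and report that the mutant is impaired at or before premeiotic replication.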